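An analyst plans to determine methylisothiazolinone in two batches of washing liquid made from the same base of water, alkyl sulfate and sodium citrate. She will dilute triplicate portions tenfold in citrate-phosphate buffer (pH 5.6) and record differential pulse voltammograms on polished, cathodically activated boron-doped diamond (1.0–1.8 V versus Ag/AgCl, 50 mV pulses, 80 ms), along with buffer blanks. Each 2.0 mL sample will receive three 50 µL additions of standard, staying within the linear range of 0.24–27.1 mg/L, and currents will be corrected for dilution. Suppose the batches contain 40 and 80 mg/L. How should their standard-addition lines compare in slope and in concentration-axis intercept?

The peak current reflects oxidation of methylisothiazolinone, plus anything else reacting at the same potential. Standard addition corrects for altered sensitivity but cannot remove an overlapping signal, which would give an apparent concentration even in preservative-free product and would escape a buffer blank. Fragrances or parabens could do this, but the stated base contains neither. Alkyl sulfate is essentially electroinactive here, and citrate is already abundant in the buffer. A 10% error in the weaker batch would require a peak equivalent to 0.4 mg/L, whereas this base alone should give little beyond the buffer background.

Surfactant could also lower the response by adsorbing or by holding analyte in micelles. However, methylisothiazolinone is very water-soluble, diamond adsorbs weakly, and any suppression should apply equally to native and added analyte in both batches, leaving the intercepts unchanged.

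The baseline-corrected lines should therefore be parallel, with concentration-axis intercepts near −4 and −8 mg/L, corresponding to 40 and 80 mg/L before the tenfold dilution. This takes added concentration as referred to the original 2.0 mL, consistent with the dilution-corrected currents. The stronger batch should start at twice the current and rise with the same slope.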